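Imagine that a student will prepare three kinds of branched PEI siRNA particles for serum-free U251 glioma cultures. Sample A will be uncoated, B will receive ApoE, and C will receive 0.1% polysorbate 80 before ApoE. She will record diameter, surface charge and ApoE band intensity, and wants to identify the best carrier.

Where do her numbers come from? They come from particles prepared in buffer and the protein recovered with them, without any contact with cells.

Which sample will mislead her? Sample C will show extra ApoE with nearly unchanged diameter and charge, but polysorbate reduces its uptake to that of naked siRNA.

How should she choose? She should drop C and compare B with A on cells, using naked siRNA as the uptake control and scrambled siRNA as the knockdown control. Expecting slightly better uptake and no clear silencing, she should keep B only if it improves her required outcome.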